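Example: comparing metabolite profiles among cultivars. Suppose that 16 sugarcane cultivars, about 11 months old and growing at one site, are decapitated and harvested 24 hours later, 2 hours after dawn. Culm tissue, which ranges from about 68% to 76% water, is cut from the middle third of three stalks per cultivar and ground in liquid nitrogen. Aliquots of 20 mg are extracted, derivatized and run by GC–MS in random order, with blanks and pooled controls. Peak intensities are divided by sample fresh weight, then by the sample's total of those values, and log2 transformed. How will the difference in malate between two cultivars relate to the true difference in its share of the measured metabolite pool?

Malate starts in living culm, where it can be respired, decarboxylated or stored in vacuoles. Decapitation and time of day affect those flows, but all cultivars receive the same treatment, so the comparison describes mid-culm tissue in that condition. Liquid nitrogen stops further conversion, and grinding makes the aliquot representative.

At weighing, water content could seem to distort the comparison. A 20 mg aliquot holds 4.8 to 6.4 mg of dry matter, a difference of up to a third, or about 0.4 log2 units. That would matter for results reported per fresh weight. Here, however, malate intensity M becomes M/w and is then divided by the total, T/w, leaving M/T. The weight cancels exactly, as does any dilution by water that affects all metabolites alike.

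Extraction leaves walls and other insoluble material behind, but these are outside the measured pool. Malate dissolves readily and forms a well-behaved silyl derivative. Losses common to all compounds cancel in M/T, while a constant fractional loss of malate essentially cancels between cultivars. The 1.6 mg range in water is too small to alter an ordinary extraction appreciably, and drying removes it before derivatization.

At the detector, abundant sucrose could overload and understate the total. To matter, this would have to clip a large part of the total unequally between cultivars. Peak shapes and a dilution of the pooled control will show whether a higher split is needed. Compounds also differ in response, so the pool is defined by signal rather than by mass.

With peaks in the linear range, the log2 difference will therefore track the true log2 ratio of malate's share of the measured pool, with no bias from water content. A difference of 1 means twice the share. It need not mean twice the malate per gram, since a cultivar richer in sugars has a larger denominator.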